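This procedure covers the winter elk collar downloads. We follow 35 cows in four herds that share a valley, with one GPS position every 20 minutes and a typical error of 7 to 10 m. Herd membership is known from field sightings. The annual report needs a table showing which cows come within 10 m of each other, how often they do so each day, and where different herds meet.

1. Fit each cow's continuous-time movement model and predict every minute, to reveal brief meetings. Note how far predictions sit from the fixes, because separately smoothed companions can be nudged out of range.
2. Mark a 20-minute window positive if any simultaneous positions are within 10 m. Counting windows per day makes the rate comparable with the raw one.
3. Always check both rates pair by pair. Herd-mates can lose more contacts than they gain, even under this generous rule, since an offset can last the whole window. A network with more links can hide that decline.
4. Sort pairs into new, vanished, higher and lower, within and between herds. Read off predicted distances at raw contacts to see which were erased.
5. Map rare meetings from the predictions, but print raw rates beside any reduced herd-mate rates, because neither is known to be correct. Modelling cows jointly remains an untested option.
6. Try 5 m, 15 m and other fits to gauge sensitivity. Reliability in tight herds is uncertain, so subsample simulated herds with known contacts and count the errors.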